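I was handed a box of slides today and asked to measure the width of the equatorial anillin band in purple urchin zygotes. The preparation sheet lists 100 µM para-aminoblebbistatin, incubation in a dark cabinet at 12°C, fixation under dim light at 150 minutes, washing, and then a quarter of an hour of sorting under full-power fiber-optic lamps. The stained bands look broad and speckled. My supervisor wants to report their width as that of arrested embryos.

I need to be sure these embryos were still arrested when they were fixed. The lamps catch my attention because this inhibitor's block can give way after 5–7 minutes of intense white light, whatever its reputation for photostability. Living embryos can then furrow promptly in the drug, and I would be measuring contracting rings.

However, the sheet puts fixation before sorting. These embryos were in darkness or dim light for as long as they were alive, and a fixed cell cannot resume constriction. Broad, speckled bands also fit the expected arrest. I can use the slides as they are.

I will image them with constant settings and choose embryos whose division axis lies in the image plane. For each one, I will draw an intensity profile along the cortex across the band, subtract background and take the full width at half maximum. Averaging over a wide line will keep individual clusters from dominating. I will report the mean and spread across embryos as the arrested band width.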